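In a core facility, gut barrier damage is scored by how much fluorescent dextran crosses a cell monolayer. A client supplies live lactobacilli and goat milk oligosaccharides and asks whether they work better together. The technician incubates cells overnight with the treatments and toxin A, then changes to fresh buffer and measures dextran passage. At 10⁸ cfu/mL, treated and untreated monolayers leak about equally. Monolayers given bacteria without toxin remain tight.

**1. Can the technician report that the ingredients do not cooperate?**

Only at that inoculum. Their joint effect can be strongest at around a thousandth of it and absent beyond 10⁷ cfu/mL. Dextran reports on the same overnight culture as electrical resistance would, so the same dosing problem applies.

**2. How can the right inoculum be found?**

Prepare washed bacteria at 10⁵ cfu/mL and at each power of ten down to 10³ and up to 10⁸. Apply each directly to cells, alone and with oligosaccharides, and include oligosaccharides alone. Add toxin after two hours. Calculate the leak prevented as toxin-only flux minus treated flux. Select the density at which the pair prevents the most leak beyond the total prevented by its parts. Widen the range if an end point wins, and replicate, because the optimum is known for very few strains.

**3. Could medium color or the toxin-free monolayers guide the choice instead?**

Neither can. A culture near pH 5 may be protecting well, while an overloaded monolayer may stay tight until it meets toxin.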